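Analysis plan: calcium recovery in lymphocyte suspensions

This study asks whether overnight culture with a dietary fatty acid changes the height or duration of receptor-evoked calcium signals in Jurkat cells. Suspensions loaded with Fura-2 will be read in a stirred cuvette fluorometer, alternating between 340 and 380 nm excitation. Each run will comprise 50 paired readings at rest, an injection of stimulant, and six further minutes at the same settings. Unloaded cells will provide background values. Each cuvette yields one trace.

The signals excited at 340 and 380 nm need not decay at the same rate, in a cuvette or on a microscope. Their ratio can therefore drift, and a fixed baseline would let that drift enter both endpoints.

For every cuvette, we will fit D(t) = a·exp(−bt) to the background-corrected ratio from the 50 pre-injection readings, with no restriction on the sign of b. All later readings, including the final ones, are excluded because sustained calcium elevation would be mistaken for drift. We will extrapolate the fit and compute Rc(t) = R(t)·D(0)/D(t). This adjustment may be omitted where the projected change over the full run is negligible beside the smallest response.

Endpoints will be calculated afterward. Amplitude is the maximum of Rc minus its pre-injection mean. Recovery time is the time constant of an exponential fitted from that maximum, with an offset if a plateau remains.

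Buffer-injected cuvettes will be processed identically and must stay level for the extrapolation to be accepted. We will also report how both endpoints change across the uncertainty in b.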